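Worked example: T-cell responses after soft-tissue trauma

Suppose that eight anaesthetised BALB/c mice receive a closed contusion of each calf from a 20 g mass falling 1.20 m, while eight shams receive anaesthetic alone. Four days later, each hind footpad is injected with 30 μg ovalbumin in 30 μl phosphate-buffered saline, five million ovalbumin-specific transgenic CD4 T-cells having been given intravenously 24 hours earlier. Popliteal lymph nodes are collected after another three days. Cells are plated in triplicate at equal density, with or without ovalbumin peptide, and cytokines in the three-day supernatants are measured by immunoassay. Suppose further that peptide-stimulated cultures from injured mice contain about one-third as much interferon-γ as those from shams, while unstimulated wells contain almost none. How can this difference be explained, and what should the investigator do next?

Soluble ovalbumin drains from the footpad to the popliteal node, where dendritic cells prime the transferred T-cells. Restimulation with peptide then reveals how far those cells have expanded and acquired the ability to make interferon-γ. The nearly silent unstimulated wells show that secretion depends on antigen.

Could damaged lymphatics have kept antigen from arriving? That would require substantial, lasting obstruction. The impact, roughly 0.24 J, bruises muscle without cutting across the drainage route, and four days pass before injection. Soluble protein normally reaches the node within minutes to hours, so even slowed flow should deliver it well within three days. Failed delivery is therefore unlikely.

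The result indicates that injury has weakened the antigen-specific Th1 response in the draining node, plausibly by altering antigen-presenting cells or recruiting suppressive cells. The investigator should next count transgenic T-cells by flow cytometry and stain them for intracellular interferon-γ after restimulation. This will distinguish fewer responders per culture from poorer function in each cell.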